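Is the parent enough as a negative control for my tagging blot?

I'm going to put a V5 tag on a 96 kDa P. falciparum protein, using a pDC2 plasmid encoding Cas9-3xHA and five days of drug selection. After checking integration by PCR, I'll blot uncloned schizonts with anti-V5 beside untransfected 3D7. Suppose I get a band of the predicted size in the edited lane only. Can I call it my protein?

Yes. The parent falls short when Cas9 and the target both carry HA and you probe for HA. Cas9 can still be expressed after selection, and its bands at roughly 168 and 95 kDa then look specific because the parent lacks them.

You are probing for V5, which your Cas9 doesn't carry, so those products won't appear however much Cas9 remains. Load comparable amounts of parental and edited schizonts as planned. With integration confirmed, take a band near 96 kDa found only in the edited lane as your tagged protein.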